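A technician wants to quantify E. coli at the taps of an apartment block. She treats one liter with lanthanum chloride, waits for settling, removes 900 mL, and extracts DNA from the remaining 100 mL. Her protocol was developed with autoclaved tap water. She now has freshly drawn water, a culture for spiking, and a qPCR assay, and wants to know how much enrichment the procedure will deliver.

Suppose that a fraction p of the cells settles with the flocs while the rest stay evenly suspended. Keeping a fraction f of the volume then collects a share

E = p + (1 − p)f.

Enrichment is E/f. With f = 0.1 and p = 0, E is still 10%, but enrichment is 1, meaning none.

Since qPCR gives each phase's concentration C, and the volumes V are known,

E = C_floc V_floc / (C_floc V_floc + C_supernatant V_supernatant).

Everything therefore depends on p, which varies with water and species. It can be high in autoclaved tap water and nearly zero in fresh, so she cannot borrow her earlier value. Low alkalinity is the suspected, unproven cause. Bicarbonate raises p, whereas adjusting pH between 7 and 9 does not.

She should therefore dissolve sodium bicarbonate to 20 mM (1.68 g/L), then add LaCl₃ to 0.2 mM, mix for 20 minutes, settle for 60, and homogenize the retained phase. Spiked fresh-water replicates at 0, 10 and 20 mM bicarbonate will give her own E, ideally above 60%, or sixfold enrichment. A nondetect in either phase leaves E undetermined and calls for a larger spike.

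Losses common to both phases cancel in E, so estimating original cell numbers also requires recovery measured against a directly extracted spike.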